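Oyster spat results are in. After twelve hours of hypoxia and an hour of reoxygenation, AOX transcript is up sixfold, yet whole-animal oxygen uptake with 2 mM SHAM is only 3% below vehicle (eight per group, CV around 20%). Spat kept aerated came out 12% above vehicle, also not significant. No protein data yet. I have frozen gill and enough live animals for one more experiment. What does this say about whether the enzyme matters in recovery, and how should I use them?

It leaves the question open. Your 3% drop carries a confidence interval of roughly 20 points either way, and electrons can shift to cytochrome oxidase when AOX is blocked, hiding its contribution. SHAM can also raise oxygen uptake in intact animals, masking inhibition, though this may not hold in oysters and your 12% rise could be noise. I'd test recovery directly.

1. Check a few spat with vehicle, SHAM, 1 mM KCN (use a hood) and both, opening the shells to ensure access. Look for stimulation by SHAM alone, and take KCN minus both as apparent AOX capacity. If SHAM stimulates or fails to inhibit cyanide-resistant respiration, try n-propyl gallate.
2. Cross hypoxia or aeration with vehicle or the lowest effective dose, applied for the first few hours of reoxygenation. Split the spat among at least four beakers per treatment, then score algal clearance and 72-hour survival. Extra impairment after hypoxia would support a role.
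3. Use the frozen gill for AOX protein, by targeted mass spectrometry unless you have a validated antibody.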